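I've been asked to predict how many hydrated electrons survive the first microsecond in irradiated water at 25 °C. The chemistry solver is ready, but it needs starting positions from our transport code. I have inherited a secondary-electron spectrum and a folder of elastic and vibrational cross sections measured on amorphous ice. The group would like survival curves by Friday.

Survival depends on how far electrons land from their reaction partners. Ice elastic values, even properly treated as isotropic, scatter too weakly for liquid, especially below 20 eV, so I'd overestimate separation and escape. No single multiplier repairs every energy. I'll load liquid-derived mean free paths, set σ_el = 1/(nλ_el) with n = 33.4 nm⁻³, and sample their matching angular distributions. Other groups' experience is mixed, so before running any chemistry I need two checks: photoinjection distances below 2.5 eV, and radiolysis separations of about 7–8 nm root-mean-square at 8–14 eV.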